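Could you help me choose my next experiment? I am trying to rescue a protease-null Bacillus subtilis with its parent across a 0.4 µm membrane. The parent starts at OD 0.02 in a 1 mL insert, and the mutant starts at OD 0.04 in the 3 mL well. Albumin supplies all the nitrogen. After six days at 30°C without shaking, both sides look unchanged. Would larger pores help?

Cells on both sides of a permeable membrane draw on one pool of digested protein, which only the producers pay to supply. Your mutant is probably taking so much that the parent cannot multiply, and larger pores would not fix that.

Multiply density by volume to find the mutant's starting share: (0.04 × 3) / (0.04 × 3 + 0.02 × 1) = 0.86. Around 0.8, Bacillus growth can become undetectable.

Put the parent in the well at OD 0.02 and the mutant in the insert at 0.015. That gives 0.2, where rescue is likely. Alongside it, run your original parent insert over uninoculated medium to test dilution, and both pairings on glutamate to confirm that the strains grow.

Labs working on other microbes sometimes see mixtures equal or surpass producers alone, so verify the pattern. Keep the new layout and vary both seeding ratio and albumin concentration. Allow nine days at first, then wait for each curve to flatten. Report combined yield as well as the mutant's final share divided by its initial share.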